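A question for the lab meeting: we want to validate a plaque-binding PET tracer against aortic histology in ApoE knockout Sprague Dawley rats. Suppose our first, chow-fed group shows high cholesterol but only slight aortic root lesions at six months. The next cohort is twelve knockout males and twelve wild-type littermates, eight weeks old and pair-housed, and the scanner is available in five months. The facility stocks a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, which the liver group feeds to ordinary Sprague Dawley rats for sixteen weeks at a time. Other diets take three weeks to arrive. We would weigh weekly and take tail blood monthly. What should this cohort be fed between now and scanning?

Slight lesions after six months on chow suggest that this cohort, about seven months old at scanning, needs a stronger push. The Paigen diet is the tempting choice, because it is on the shelf, promotes plaque and is already used here for sixteen weeks at a time.

If we chose it and ended up with nothing to validate, what would have happened? Too little plaque is possible, but that risk applies at least as much to milder diets. Liver uptake could spill into the image, though the root and arch should be far enough away. Pair housing obscures individual intake, which hardly matters when each scan is compared with that animal's own histology.

The more serious possibility is that the knockouts would never reach the scanner. Cholic acid increases cholesterol absorption and suppresses its disposal as bile acids. Ordinary rats can still clear the resulting remnant particles, whereas rats without ApoE do so poorly, and ours already have high cholesterol on chow. I would expect extreme lipid levels, with a substantial risk of organ injury and early death, although laboratories report mixed results on how well knockout rats survive such diets.

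The liver group's experience therefore reassures us mainly about our controls, and we would also be feeding for five or six weeks longer. Weekly weights and monthly blood could miss a sudden decline. A shorter course or diluted ration might be tolerated, but we would be guessing the dose with our only twelve knockouts. Waiting for another diet costs three weeks and still leaves about eighteen for feeding.

I would order a cholate-free Western diet today, with about 21% fat and 1.25% cholesterol, keep both genotypes on chow until it arrives, and then feed it through to scanning. Run lipids and liver markers on the tail bloods, starting at baseline, and agree stopping criteria with the vet, since even this diet may strain the knockouts. I am fairly confident that this gives us a better chance of scanning an intact cohort, but much less sure of plaque size, and I expect early, modest lesions.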